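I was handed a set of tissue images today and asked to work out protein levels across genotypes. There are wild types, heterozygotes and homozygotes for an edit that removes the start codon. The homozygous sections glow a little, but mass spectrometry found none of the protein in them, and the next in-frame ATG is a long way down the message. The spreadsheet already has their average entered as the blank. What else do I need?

I need a zero I can trust. Ribosomes may reach that distant ATG despite intervening out-of-frame ones, and scarce protein often yields no identified peptides. That blank could therefore subtract as much as a tenth of the wild-type signal, though the evidence is narrow and my gene may differ.

I'll request a separate gene deletion, confirmed to lack the mRNA, and stain it alongside the others. Using unsaturated means, I'll divide homozygote minus deletion by wild type minus deletion. Meanwhile, I'll subtract only a no-primary control and label what remains as possible residual protein.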